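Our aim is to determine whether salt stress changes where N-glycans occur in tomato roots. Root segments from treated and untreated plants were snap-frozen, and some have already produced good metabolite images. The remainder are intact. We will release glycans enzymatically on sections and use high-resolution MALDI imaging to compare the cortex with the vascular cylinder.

The remaining roots will be formalin-fixed and paraffin-embedded. Cryosections that work for metabolites may yield no N-glycans, possibly because glycoproteins wash out or their glycans remain inaccessible. Earlier freezing is acceptable if fixation follows.

Segments will spend 24 hours in 10% formalin, be rinsed, and pass through graded ethanol and xylene into paraffin. We will mount 7 µm sections of both groups on one indium tin oxide slide, heat it at 60°C for an hour, dewax and rehydrate.

After 30 minutes of steaming in citraconic buffer near pH 3, the slide will go straight into a desiccator. The customary water exchange is omitted because PNGase H+ works best near pH 2.6. We will spray the enzyme at about 100 U/mL, incubate in a humid chamber for two hours at 37°C, apply CHCA and annotate positive-mode sodium adducts within 3 ppm.

Support comes from limited nodule work, and experience elsewhere is mixed. We will first test one root section, reviewing fixation, retrieval and acidity if almost no glycans appear.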